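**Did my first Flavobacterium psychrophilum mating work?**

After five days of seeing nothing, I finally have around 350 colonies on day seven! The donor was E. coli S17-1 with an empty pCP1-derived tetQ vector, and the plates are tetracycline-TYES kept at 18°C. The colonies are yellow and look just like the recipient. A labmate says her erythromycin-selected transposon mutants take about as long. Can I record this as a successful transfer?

You can't tell yet. Recipients that never acquired a vector can come up in the hundreds on tetracycline-TYES after six or seven days. They are yellow too, and their timing overlaps that of real erythromycin-selected mutants, so neither observation helps.

The most useful change is moving to gentamicin. Use a vector in which aac(6′)-aph(2″) takes over from the tetQ coding sequence behind the same expression signals, and plate on 10 µg/mL. Alongside it, mate plain S17-1 with your recipient at the same densities, using the same batch of agar for the same time. Look every day. You want colonies around days 3–4, perhaps day 5, and nothing from plain S17-1. Streak some next to the parent strain, and record success once you can extract the vector from them.

Your present colonies can be tested that way too, although all may be negative. Even zero out of 30 random picks only puts the true fraction below about 10%, with 95% confidence. This leak has not been mapped across strains, so let your own control decide whether tetracycline is usable.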